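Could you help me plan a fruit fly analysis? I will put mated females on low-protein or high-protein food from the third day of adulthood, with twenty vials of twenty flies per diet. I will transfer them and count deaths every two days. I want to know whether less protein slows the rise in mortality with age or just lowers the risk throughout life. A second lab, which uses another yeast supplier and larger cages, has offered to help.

Accept the offer, because independent cohorts matter most for your question. The usual approach is to fit one Gompertz curve per diet and read a flatter slope as slower aging. In genetically diverse female mice, caloric restriction can steepen the slope and lower the baseline in one cohort, yet significantly change neither in a cohort fed and housed differently, while roughly halving hazard in both. Whether protein behaves like this in flies is an open question, so test it.

1. Raise separate cohorts in both labs, starting the diets at the same adult age. Record food recipes, density and transfer schedules, and censor escapees.
2. For each cohort, present Kaplan–Meier curves and a Cox hazard ratio, allowing for clustering by vial or cage. These describe survival without settling the aging rate.
3. Fit h(t) = a × exp(bt) to each diet, with t measured from the diet change. Here a is baseline hazard and b is the slope.
4. I suggest plotting log hazard in age bins against each fitted line. Refit with entry delayed past the first 5% of deaths, and separately with survivors censored when 95% have died. If the lines fit badly or your interpretation changes, use survival curves and age-specific hazard ratios.
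5. Otherwise, estimate the diet's effect on b and on ln a in each cohort, with standard errors from resampling vials or cages.
6. Subtract one cohort's effect from the other's, for each parameter. The 95% interval is that difference ± 1.96 × √(SE₁² + SE₂²). Do not compare P values, and do not mistake a very wide interval for agreement.

Two cohorts can reveal a conflict, though nobody has established how many confirm a pattern. Book the second lab now, and make survival your headline unless the split recurs, in which case name the diets and housing where it did.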